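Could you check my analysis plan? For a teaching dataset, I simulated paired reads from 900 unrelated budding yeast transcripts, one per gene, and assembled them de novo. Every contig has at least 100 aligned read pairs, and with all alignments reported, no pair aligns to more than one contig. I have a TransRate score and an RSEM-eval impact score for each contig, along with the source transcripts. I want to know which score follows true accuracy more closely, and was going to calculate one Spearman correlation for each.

No read pair aligns to more than one contig, and every contig has plenty of reads. That makes your plan suitable.

A single correlation per scorer becomes misleading when an assembly contains redundant contigs. Both tools allocate shared reads probabilistically, so an accurate contig lying inside a longer one can lose all its reads and get a bottom score. A pile of those contigs can decide which scorer wins, and the comparison then has to be reported with and without them. Your contigs have no shared reads to compete for, so this cannot happen here.

Go ahead as follows.

1. Align the contigs and the yeast transcripts in both directions, and keep the reciprocal best hits. Give the number of unmatched contigs separately, because failing to find a partner does not prove a contig wrong.

2. For each match, divide the correct bases by contig length to get P, and by transcript length to get R. Accuracy is F = 2PR/(P + R).

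3. Plot each score against F, as you would before any correlation. Keep any low-scoring contigs. They have not lost reads to a competitor, and how well they are graded is part of what you are testing.

4. Calculate Spearman's correlation with F for each scorer over all matched contigs, giving ties their average rank.

5. Resample the contigs with replacement, recalculate both correlations on each resample, and record their difference. The middle 95% of those differences gives a paired bootstrap interval.

6. Report the contig count, both correlations, and the difference with its interval.

If the interval excludes zero, you can say which score follows accuracy better in this dataset. Otherwise, report no clear difference. Limit the claim to this assembly, since one with many overlapping isoforms could rank the tools differently.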